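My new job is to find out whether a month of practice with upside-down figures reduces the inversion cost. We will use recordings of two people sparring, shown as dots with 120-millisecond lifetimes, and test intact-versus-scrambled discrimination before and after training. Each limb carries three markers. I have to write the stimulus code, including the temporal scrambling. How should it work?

We hope to watch a cost shrink, so the task has to produce one at baseline. An impairment tends to stay invisible when it falls equally on both things being compared.

If I offset complete arms and legs, the scrambled fighters will probably look as if they are still people, and inversion will harm them much as it harms the targets. Thresholds with that scheme start out about equal. Training would have no gap to close, and I might call it ineffective.

The offsets therefore belong within limbs. I will display three limbs per figure, draw three offsets per foil, and deal the same set randomly to the joints of each limb. With separate staircases for each orientation, untrained observers should need about twice as much scrambling upside down. I will verify that before training begins.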